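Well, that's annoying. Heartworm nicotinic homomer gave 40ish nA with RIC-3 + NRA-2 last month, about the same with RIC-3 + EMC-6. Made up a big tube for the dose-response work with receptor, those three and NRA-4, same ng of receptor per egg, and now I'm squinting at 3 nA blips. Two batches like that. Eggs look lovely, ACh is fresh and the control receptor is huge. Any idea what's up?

I suspect the new mix itself, since helpers don't simply add up, and ones that each rescue a receptor can nearly silence it together. Your control clears the eggs and rig, but if both batches came from that one tube, you've only tested the mix once. There are three good candidates:

- The helpers may be interfering with each other, perhaps because an incomplete, overexpressed set disrupts assembly. NRA-4 can reduce the current even alongside its usual partner NRA-2. Having NRA-2 and EMC-6 together is also new, so just leaving out NRA-4 may not fix it.
- You may have too much helper RNA. The receptor dose is unchanged, but it now competes with four other messages for translation and ER capacity. This becomes more likely if the total is much over 50 ng per egg. If load is the cause, cut each helper to about a fifth of the receptor amount, keeping RIC-3 at the dose that worked.
- The tube may be bad, through RNase, a dilution slip or a different receptor RNA prep. Recheck the sums and run some on a gel beside the stocks, then remake anything smeared.

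One injection day should separate these. Use about ten eggs per group from one frog, with the same receptor dose, and record on the same day. Compare fresh receptor with RIC-3 and NRA-2, that mix plus NRA-4, a fresh version of the full mix, and the big tube. Add a fifth group with the first mix topped up to the big tube's total using an unrelated RNA such as GFP.

If adding NRA-4 or using the fresh full mix kills the response and the filler doesn't, it's interference. If the filler does too, it's load, and if only the big tube fails, it's the tube. If everything fails, remake the receptor RNA.

For the curves, I'd go back to RIC-3 plus just one of NRA-2 or EMC-6, at last month's doses, and inject some that same day so the week isn't lost. With fast perfusion, 40 nA is workable, and another day or two of expression may help. NRA-4 may still be useful as the only addition to RIC-3, but keep a bigger combination only if it beats your best single addition side by side. Freeze the next big mix in single-use aliquots and test one before committing to it.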